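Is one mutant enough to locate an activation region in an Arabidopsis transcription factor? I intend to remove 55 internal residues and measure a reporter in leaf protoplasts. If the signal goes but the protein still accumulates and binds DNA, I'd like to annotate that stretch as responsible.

No. Big deletions can silence an intact adjacent segment while sparing expression and other functions. That's documented for one adenoviral E1A activity in one cell line's reporter assays, so check your plant factor too. Scan the stretch and both sides with gapless 10 to 25 residue deletions. Test whether tagged fragments without it activate with normal specificity. Where a small deletion kills activity, especially between domains, try equal-length scrambled sequence for each function, since rescue suggests a spacer. Annotate once you've read those results together.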